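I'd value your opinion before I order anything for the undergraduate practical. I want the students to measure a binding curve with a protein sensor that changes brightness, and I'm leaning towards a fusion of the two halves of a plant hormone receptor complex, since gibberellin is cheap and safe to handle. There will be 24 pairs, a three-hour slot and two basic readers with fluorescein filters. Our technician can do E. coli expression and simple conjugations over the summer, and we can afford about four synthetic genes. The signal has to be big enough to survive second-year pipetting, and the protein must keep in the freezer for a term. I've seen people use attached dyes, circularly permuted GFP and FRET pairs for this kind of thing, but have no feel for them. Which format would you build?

I would build a circularly permuted GFP sensor, but use a published maltose-binding protein version rather than invent a gibberellin one. It suits fluorescein filters, needs no conjugation, expresses well in E. coli and can brighten severalfold. Maltose is also cheap and safe. A new GFP insertion often takes dozens to hundreds of variants to optimise, so four genes would be a gamble.

Choose two published variants with different micromolar affinities, checking Addgene first. Purify by His tag, since amylose purification leaves maltose bound. Start with 100 to 200 nM sensor in 100 µL per well in black plates, buffered firmly at pH 7.4 because brightness is pH sensitive. Each pair can run eleven threefold dilutions and a blank in duplicate, with staggered reading. A few milligrams will cover the class. Freeze single-use aliquots with 10% glycerol, ideally at minus 80°C, and test one after a month.

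If gibberellin matters to the teaching, the published GPS1 FRET sensor is the safest start. Its ratio forgives pipetting errors, but the change is modest and you would need cyan and yellow filters. An attached dye on a GID1 and DELLA fusion could suit your readers, but native cysteines, receptor solubility and dye placement make it a summer research project, with perhaps 1.5-fold brightening if it works. If you try it, start with one N-terminal dye followed by the more tryptophan-rich domain, since the signal comes from relieving quenching by nearby tryptophans. A second dye in the linker may add quenching that binding never releases. This pair may behave differently, so test both domain orders.

Have the technician dispense the sensor as one master mix, so that students only dilute the ligand.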